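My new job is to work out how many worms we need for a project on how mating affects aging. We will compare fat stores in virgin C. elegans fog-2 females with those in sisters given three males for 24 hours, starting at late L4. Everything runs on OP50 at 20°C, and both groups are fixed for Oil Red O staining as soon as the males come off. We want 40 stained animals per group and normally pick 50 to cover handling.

Virgin and mated fog-2 females make me think of the heavy losses in lifespan work. Followed for life, over half of the virgins can rupture at the vulva, with very few drying on the wall. Brief mating mostly prevents that, but about half are then lost to internal hatching as egg laying deteriorates. For such a study I would divide the required deaths by 0.40–0.45. I would also check that figure in a full-length pilot, since laboratories do not all see the same thing.

Our animals, however, go into fixative on their first day of adulthood. Those losses build up as females age, and ours only have to reach the end of the mating period.

The normal margin is therefore right. I will pick 50 virgins and set up enough crosses to obtain 50 mated females, using fertilized eggs on the plate to confirm mating. I will count the animals before fixation and after the washes, as always, to see that we still have 40 in each group.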